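A frozen tube of mavirus-like virophages, tiny viruses that depend on a giant virus of marine plankton, may be useless on thawing. The free particles reportedly lose infectivity when frozen, for unknown reasons, although the same virophage can be recovered from frozen host cells that carry it in their genomes.

We tell users this because an everyday temperature step can remove a biological ability, and whether it does can depend on the state of the material going in.

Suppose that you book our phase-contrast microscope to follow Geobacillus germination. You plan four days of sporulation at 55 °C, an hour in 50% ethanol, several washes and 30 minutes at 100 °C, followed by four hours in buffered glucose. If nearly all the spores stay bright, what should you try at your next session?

Look first at the temperature step you took for granted, since a particle can come through it whole and no longer function. Boiling stands where freezing stood, and germination where infectivity stood. A low count could persuade you to discard a responsive strain as dead or insensitive to sugar.

The resemblance is only one of pattern, and here the state that matters is previous exposure to ethanol. Geobacillus and Parageobacillus spores are activated by ethanol or by heat, but heating after ethanol leaves germination at 5% or less. Washing between them does not prevent this.

Plate the disappointing suspension on rich agar to check viability, then prepare new spores with just one activation. Give half the crop 50% ethanol for an hour at 25 °C and four water washes. Wash the other half only in water, boil for 30 minutes and cool on ice. Test both with and without 100 mM glucose before judging the strain.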